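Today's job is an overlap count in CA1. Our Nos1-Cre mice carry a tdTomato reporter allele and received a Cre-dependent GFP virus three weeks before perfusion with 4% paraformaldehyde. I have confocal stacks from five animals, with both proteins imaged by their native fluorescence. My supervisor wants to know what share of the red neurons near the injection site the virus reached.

Could fixation be hiding cells here? That happens when nNOS is detected by antibody, because 4% paraformaldehyde probably masks its epitopes, and the remedy is brief fixation at 1%. Both of my channels come directly from fluorescent proteins, though, so access to nNOS plays no part in this count. The existing stacks will do. For each mouse, I will calculate 100 × somata that are both red and green / all red somata within a consistently defined region, and report that as viral coverage of the tdTomato population.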